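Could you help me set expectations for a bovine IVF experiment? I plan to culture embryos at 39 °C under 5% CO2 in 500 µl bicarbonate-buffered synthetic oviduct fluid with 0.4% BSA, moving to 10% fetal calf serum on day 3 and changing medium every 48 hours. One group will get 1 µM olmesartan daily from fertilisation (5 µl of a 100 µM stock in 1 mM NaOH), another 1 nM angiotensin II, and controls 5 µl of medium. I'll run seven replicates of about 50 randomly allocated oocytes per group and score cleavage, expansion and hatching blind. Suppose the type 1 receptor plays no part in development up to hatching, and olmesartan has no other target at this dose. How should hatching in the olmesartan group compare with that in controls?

The one thing your olmesartan group receives that the controls don't, apart from the drug, is the sodium hydroxide vehicle, so it is worth checking whether that could shift the pH. Adding 5 µl of 1 mM NaOH to 500 µl gives about 10 µM base, or 20 µM after two doses between medium changes. Your medium contains roughly 25 mM bicarbonate and equilibrates with 5% CO2, so the lasting shift is below 0.001 pH unit. You would need around a hundred times more base to move it by even a few hundredths.

The stock is also nearly pure water, so each dose dilutes the medium by 1%. That lowers osmolality by roughly 5 to 6 mOsm/kg at most before the next change, which is well within what bovine embryos tolerate. Your controls get the same daily handling.

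Under your assumptions, you should expect hatching in the olmesartan group to match that in controls, within sampling variation. With about 350 oocytes per group, a gap of a few percentage points in either direction would be unremarkable, and the vehicle gives you no reason to expect a systematic difference.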